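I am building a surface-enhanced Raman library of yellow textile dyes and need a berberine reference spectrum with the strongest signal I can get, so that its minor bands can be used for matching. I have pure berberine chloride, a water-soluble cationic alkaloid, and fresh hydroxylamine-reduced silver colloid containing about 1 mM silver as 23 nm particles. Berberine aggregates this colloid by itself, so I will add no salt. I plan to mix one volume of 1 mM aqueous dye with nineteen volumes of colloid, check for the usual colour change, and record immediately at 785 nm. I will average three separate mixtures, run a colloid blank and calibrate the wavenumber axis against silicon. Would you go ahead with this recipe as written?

The recipe gives 50 µM berberine and assumes that this much dye produces the strongest signal. Enhancement comes mainly from molecules in the gaps between particles, so the relevant comparison is with the available silver surface.

A litre of mixture holds about 0.1 g of silver, which as 23 nm spheres offers roughly 2.5 square metres. Allowing an estimated 0.5 to 1 square nanometre per molecule, a monolayer takes about 4 to 8 µM berberine. The planned dose is therefore around six to twelve times what the surface can hold in one layer.

That excess could be harmless. If adsorption is weak, it helps fill the surface, and dissolved dye should contribute little fluorescence at 785 nm. However, berberine is also the aggregating agent, and a flat aromatic cation is likely to bind strongly to negatively charged silver. Partial coverage neutralises the particles and lets them form tight junctions. A large excess could coat them before they meet, widening the gaps or reversing their charge and limiting aggregation. Alternatively, it could drive them quickly into oversized clumps that settle. Either route would weaken the spectrum, and crowding might also alter relative band intensities by tilting the molecules.

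The planned checks would not reveal this. A colour change shows that some aggregation occurred, without showing that enhancement is near its maximum, and three identical mixtures could all be equally weak. The blank and silicon calibration address other errors. Omitting salt is reasonable because the dye already aggregates the colloid, and absorption of the laser by excess dye is negligible at this wavelength.

On balance, a stronger spectrum at lower concentration seems more likely than not, although the area estimate cannot locate the optimum precisely. The recipe should therefore wait for a short dilution series. Keep the mixing ratio and vary the stock to give final concentrations of 0.5, 1, 2, 5, 10 and 50 µM, recording each over the first few minutes. Prepare the three reference mixtures at whichever concentration and delay show the minor bands most clearly, probably at a few micromolar.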